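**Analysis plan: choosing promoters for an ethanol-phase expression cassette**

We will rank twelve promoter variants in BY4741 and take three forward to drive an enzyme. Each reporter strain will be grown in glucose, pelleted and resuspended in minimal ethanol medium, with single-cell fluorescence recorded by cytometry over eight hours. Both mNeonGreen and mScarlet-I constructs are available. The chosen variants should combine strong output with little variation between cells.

**Readout.** Each variant will drive mScarlet-I and be revalidated under a known inducing condition. We will divide red fluorescence height by forward-scatter height (FSC-H) for every singlet, because size follows constitutive expression. This measure has precedent in practice, although its accuracy relative to two-colour normalisation is untested. Propidium iodide will be omitted because it overlaps the reporter.

**Rationale.** Following this medium change, constitutive mNeonGreen loses brightness and uniformity while mScarlet-I is maintained. A ratio of the two, in either orientation, would distort both selection criteria and could make us discard a good promoter.

**Quality control.** Three cultures expressing both proteins from matched constitutive promoters will undergo the shift, with identically washed controls kept in ample glucose. We will inspect distributions before transfer and at 4 and 8 hours. Ranking will be suspended if red no longer scales with size.

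**Selection.** Unchanged red will not count as continuing expression, since protein can carry over. Among variants whose median red/FSC-H rises, we will advance the three that best combine a high median with a narrow distribution.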